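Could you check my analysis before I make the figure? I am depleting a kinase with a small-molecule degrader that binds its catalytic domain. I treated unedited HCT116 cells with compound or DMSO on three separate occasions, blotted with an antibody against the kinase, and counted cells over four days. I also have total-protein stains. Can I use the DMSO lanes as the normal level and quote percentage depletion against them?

Yes, you can. An untreated control can mislead when a tag or regulatory cassette has been inserted into the gene, because that edit may change expression by itself. You would then need to measure against the unmodified parent. Your cells are unedited, so the DMSO lanes already supply that reference.

Confirm that the bands are within the linear range and normalise them to total protein. For each experiment, calculate depletion as 100 × (1 − compound/DMSO). Plot the three values with their mean and uncertainty, and compare cell counts against DMSO too.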